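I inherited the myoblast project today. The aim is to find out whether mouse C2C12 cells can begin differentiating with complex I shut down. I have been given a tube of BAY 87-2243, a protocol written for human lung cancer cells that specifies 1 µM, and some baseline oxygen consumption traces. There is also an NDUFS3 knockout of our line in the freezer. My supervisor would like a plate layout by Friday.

If the cells differentiate at 1 µM, I won't know whether complex I was dispensable or still working. Mouse cells may need tens of micromolar of this compound. That expectation rests on very few lines, so my first plate has to be a titration, reaching at least 20 µM.

I'll optimize FCCP beforehand, then record basal respiration and inject drug, oligomycin, FCCP, and rotenone plus antimycin A. Losing basal respiration won't satisfy me, since some capacity could remain. I want the lowest dose at which the treated FCCP rate divided by the vehicle FCCP rate approaches zero, with the rotenone/antimycin background removed from both.

Reaching 20 µM in 0.1% DMSO takes a 20 mM stock, so I need to check that it dissolves.

That much drug makes me uneasy, but the knockout can settle the matter. I'll grow both genotypes for 72 hours with pyruvate and uridine, with and without drug. If the knockout slows, I have an off-target effect and will titrate EVP 4593 instead. Differentiation can wait until then.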